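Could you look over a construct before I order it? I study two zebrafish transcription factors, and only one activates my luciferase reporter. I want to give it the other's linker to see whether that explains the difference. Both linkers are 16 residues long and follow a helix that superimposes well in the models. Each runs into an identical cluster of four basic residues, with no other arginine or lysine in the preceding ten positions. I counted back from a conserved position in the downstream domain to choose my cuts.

A chimera reports the effect of every residue exchanged, whether or not you think of that residue as linker. This causes trouble when the neighboring basic cluster is longer in the donor. Counting back then carries part of the cluster across, and the linker gets the blame for an added charge beside the DNA. In that case, you would align the clusters as whole units and cut outside them.

Your clusters are the same four residues, and no nearby arginine or lysine makes their starting point doubtful. Counting back reaches the same boundary in both proteins, so go ahead with your design.

1. Begin the exchange after the last equivalent residue of the upstream helix.
2. Insert the 16 donor residues and resume at the first residue of the recipient's cluster.
3. Sequence the clone across both junctions.
4. Measure luciferase beside both parents and an empty vector, confirming comparable protein levels by western blot.

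You need no extra boundary variants. A reproducible drop at matched expression can reasonably be assigned to the linker exchange.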